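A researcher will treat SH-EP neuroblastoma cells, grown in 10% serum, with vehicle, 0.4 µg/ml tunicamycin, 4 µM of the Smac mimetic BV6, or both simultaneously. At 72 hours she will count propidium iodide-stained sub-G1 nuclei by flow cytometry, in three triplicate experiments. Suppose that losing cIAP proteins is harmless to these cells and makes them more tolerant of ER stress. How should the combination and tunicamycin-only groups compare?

BV6 triggers cIAP degradation, so the combination should give fewer sub-G1 nuclei than tunicamycin alone. Simultaneous addition could undo this if cells committed to death before their cIAPs were lost. However, Smac mimetics deplete cIAP1 within minutes to a few hours, whereas tunicamycin kills through sustained ER stress over roughly one to three days, so protection has ample time to develop. BV6 also antagonizes XIAP, but nothing given suggests that this would outweigh the benefit.

The expectation holds. At 72 hours, tunicamycin alone should give the highest sub-G1 fraction and the combination a lower one, though not necessarily as low as vehicle, while BV6 alone should remain near baseline.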